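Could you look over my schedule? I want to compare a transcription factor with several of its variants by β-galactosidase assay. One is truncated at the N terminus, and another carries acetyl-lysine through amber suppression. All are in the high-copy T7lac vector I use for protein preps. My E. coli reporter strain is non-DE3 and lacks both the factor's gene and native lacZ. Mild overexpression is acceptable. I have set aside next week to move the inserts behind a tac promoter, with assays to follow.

Hold off on the cloning and run an IPTG titration with your present constructs. Your schedule assumes that they will be silent, or leak at a fixed rate, without T7 polymerase. Yet such vectors can respond to IPTG in a non-DE3 host and supply more of a scarce factor than its chromosomal gene does. Support for this is limited to one protein, backbone and host, so treat the first blot as your test.

1. Put each prep plasmid, and the empty vector, straight into the reporter strain. Supply the suppression system and acetyl-lysine for the amber construct.
2. Grow each with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG. Keep all the low points, since wild type may need only around 10 µM.
3. Collect every culture at the same density, such as OD600 0.6, and immunoblot, normalizing to total protein. For a native comparison, include cells with the chromosomal gene and use an antibody against the factor, or the same tag on both copies.
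4. Assign each construct the dose that brings its band to a common intensity. This matters most for your comparison, because a scarcer variant will look less active. The amber variant may need far more inducer than wild type.
5. Look hard at the truncation, and at the amber variant if its codon is early. Either may be undetectable here despite purifying well from a DE3 host. Where matching fails, compare only proteins of similar abundance.
6. Measure β-galactosidase at the chosen doses, with empty vector at every one to reveal effects of IPTG itself. Do not count zero IPTG as zero protein.

Return to the tac plan if you see no protein or no response to dose. Should you later need a true off state, or native levels or less, build a tightly regulated low-copy or chromosomal version.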